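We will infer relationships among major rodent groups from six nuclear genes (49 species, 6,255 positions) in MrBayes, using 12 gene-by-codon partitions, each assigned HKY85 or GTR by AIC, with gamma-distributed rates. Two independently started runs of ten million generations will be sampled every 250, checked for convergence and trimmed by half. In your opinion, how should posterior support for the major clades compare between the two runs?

Let's start with what could make the runs differ. We might worry that choosing HKY85 or GTR for a partition changes the tree, especially if another selection criterion would choose differently. But both runs use the same assignments and priors, so they target exactly the same posterior. Model choice could move support at a weak node in both runs together, but it cannot give them different targets.

Next we consider mixing. Twelve partitions bring many parameters, and short branches deep in the rodent tree could leave a run lingering on one arrangement. To affect the major clades, that trapping would have to last for millions of generations. With 49 species, 6,255 positions and the usual heated chains, that is unlikely, and comparing split frequencies between runs should expose it.

Now we size the sampling noise. Each run gives us 40,000 samples, of which we keep 20,000. Even if autocorrelation leaves only about 500 effectively independent trees, a probability of 0.95 has a standard error near 0.01, and a probability of 0.5 has one near 0.02.

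We should therefore see nearly identical support in the two runs. Strongly supported major clades should be at or near 1.00 in both, while uncertain nodes, perhaps including the order of the deepest splits, should differ by only a few hundredths. We would expect an average standard deviation of split frequencies around or below 0.01. That agreement shows that we have sampled the posterior reproducibly under this model.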